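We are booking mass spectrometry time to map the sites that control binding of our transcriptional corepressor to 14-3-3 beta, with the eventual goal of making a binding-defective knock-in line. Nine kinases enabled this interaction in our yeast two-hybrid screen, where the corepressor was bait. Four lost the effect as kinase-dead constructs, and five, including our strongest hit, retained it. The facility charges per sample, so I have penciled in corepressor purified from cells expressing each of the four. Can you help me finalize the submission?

Settle the kinase list with some gels before you pay for spectra. The five you left out could include the kinase that modifies your key site. Because 14-3-3 proteins associate with many kinases, a hit may span bait and prey while also phosphorylating the bait. Spanning them can be enough to turn on the reporter, so the dead construct looks just like the active one. Evidence on how common this is remains limited, and steps 3 to 5 will check your own hits.

1. Repeat the yeast assay with dead-kinase and empty-prey controls. Eliminate hits that are irreproducible or independent of prey. Mark those whose dead form gives growth as undetermined for phosphorylation, and retain them.
2. See whether each active and dead kinase co-immunoprecipitates with 14-3-3 beta. A positive makes bridging believable but disqualifies nothing.
3. For every retained hit, express the corepressor in mammalian cells alongside active kinase, dead kinase or empty vector. Verify similar expression, immunoprecipitate the corepressor, and normalize its phosphoprotein stain to its total protein signal.
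4. Apply equivalent lysates to immobilized recombinant 14-3-3 beta, and normalize captured corepressor to input.
5. Select kinases whose active form increases both values over both controls, outside replicate variation. This result determines your submission, whatever the dead construct did in yeast. Log negatives as "not detected", because a single site may not register on a heavily phosphorylated corepressor.
6. Titrate the selected kinases, active and dead, in a repression reporter assay. If money is tight, begin with those that also needed activity in yeast and do not bind the prey.

Submit paired active and dead samples for each kinase you choose. Before making the knock-in, confirm that a non-phosphorylatable mutant at the mapped site loses the kinase-induced binding. Naming the kinase that normally acts there will also take experiments on the endogenous enzyme.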